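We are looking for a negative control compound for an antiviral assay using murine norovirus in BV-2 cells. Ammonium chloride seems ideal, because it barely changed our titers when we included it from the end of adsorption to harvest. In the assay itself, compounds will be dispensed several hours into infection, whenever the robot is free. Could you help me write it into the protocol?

Labeling it inactive now could give you a negative control that inhibits. Ammonium chloride can spare yield when present all along yet cut it sharply when it arrives during exponential growth. That may not apply to norovirus, so check first.

Map one growth cycle, then give separate wells their first dose at hourly intervals spanning the rise and every likely robot slot. Verify vesicle neutralization, harvest simultaneously and compare titers with vehicle added at the same times. Accept the compound only if all those starts leave yield unchanged. Meanwhile, use vehicle as your control.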